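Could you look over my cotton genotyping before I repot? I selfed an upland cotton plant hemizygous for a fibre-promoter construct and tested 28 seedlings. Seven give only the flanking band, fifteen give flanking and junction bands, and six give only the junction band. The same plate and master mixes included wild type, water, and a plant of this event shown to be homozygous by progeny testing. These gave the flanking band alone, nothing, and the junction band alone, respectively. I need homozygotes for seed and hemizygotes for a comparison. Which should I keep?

Keep the six junction-only seedlings as homozygotes, and choose your comparison plants from the fifteen with both bands. The remaining seven lack this insertion.

In a tetraploid such as upland cotton, two-band calls can be misleading when the flanking primers amplify a homeolog once both target copies are interrupted. A homozygote then shows a band that seems to come from an intact allele, and wild-type and water controls cannot reveal the mistake.

Your plate already answers that concern. The progeny-tested homozygote contains the homeologs but no intact target, and it gave no flanking band under the same conditions. Its junction band shows that its DNA was amplifiable. You therefore have no need to sequence the seedlings' flanking products or redesign anything. Your counts also sit comfortably with the expected 1:2:1 ratio.

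Go ahead and label and repot the plants, then self the homozygotes for seed. Save DNA from the control homozygote and include it on future plates, using the same reaction mix and cycling programme.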